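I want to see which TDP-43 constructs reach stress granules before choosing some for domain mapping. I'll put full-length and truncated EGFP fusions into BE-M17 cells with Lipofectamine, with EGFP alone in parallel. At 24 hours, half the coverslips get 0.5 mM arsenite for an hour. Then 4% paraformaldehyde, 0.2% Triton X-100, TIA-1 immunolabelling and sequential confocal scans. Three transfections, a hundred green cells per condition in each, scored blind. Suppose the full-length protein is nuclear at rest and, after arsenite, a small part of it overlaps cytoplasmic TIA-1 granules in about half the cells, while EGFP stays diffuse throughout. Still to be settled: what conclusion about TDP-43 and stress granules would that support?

Using an EGFP fusion to report localisation works best for proteins whose behaviour changes little with a tag or extra copies. TDP-43 deserves a check on that point, because its low-complexity domain makes it prone to concentration-dependent condensation, and excess protein can accumulate in the cytoplasm. Could transfection be creating the recruitment you see?

For that to overturn your reading, the fusion would have to be behaving quite differently from native TDP-43. Overload would typically show as cytoplasmic protein or aggregates before stress, especially in bright cells. Yours is nuclear at rest, and only a small part relocates after arsenite, while EGFP alone stays diffuse. That does not exclude an effect of expression level, but it is the behaviour expected of a mainly nuclear, shuttling RNA-binding protein, and endogenous TDP-43 is known to enter stress granules under suitable stresses. Overexpression may well alter the percentage of positive cells, but it is unlikely to have invented the association.

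The staining method also relies on the structures surviving fixation and on the marker identifying them. Arsenite-induced granules are standard material for paraformaldehyde followed by Triton, and TIA-1 is an established marker. Sequential scanning limits bleed-through, and chance overlap with diffuse green signal is addressed by your EGFP control, provided you score local enrichment in the granule.

Your result would support the conclusion that arsenite stress recruits a minor pool of full-length TDP-43, measured as an EGFP fusion, to TIA-1-positive stress granules in about half of transfected BE-M17 cells, while most remains nuclear. It would not establish direct binding to TIA-1, pathological aggregation or the frequency for endogenous protein. It is a sound reference for your domain mapping, so go ahead and compare the truncations at similar brightness, noting any that are already cytoplasmic or punctate without arsenite.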